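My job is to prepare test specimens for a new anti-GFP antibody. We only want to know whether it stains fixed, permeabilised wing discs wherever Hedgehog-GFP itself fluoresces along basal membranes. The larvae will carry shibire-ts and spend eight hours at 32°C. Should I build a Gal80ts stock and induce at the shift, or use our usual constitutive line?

The usual line holds labelled protein before treatment begins, and such a backlog can be mistaken for recent output. With Hedgehog, constitutive expression gives basal accumulation under the block, possibly from older protein or a larger dose, while simultaneous induction gives apically biased puncta without it.

That misleads only if I infer something about newly made protein. Here I am comparing two channels in one specimen. The basal signal may well be old, but fluorescent GFP of any age is a fair target for the antibody.

I will use the constitutive line, block for eight hours, and compare antibody staining with GFP fluorescence in the basal planes.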